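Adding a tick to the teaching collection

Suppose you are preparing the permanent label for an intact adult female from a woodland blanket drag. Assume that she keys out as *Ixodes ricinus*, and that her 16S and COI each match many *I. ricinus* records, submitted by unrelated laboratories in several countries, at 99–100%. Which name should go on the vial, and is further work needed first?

1. Look at how widely the hits support the name. A perfect match can mislead when it rests on one record that is distant from its namesakes, or when the true species has no reference. For example, *I. acuminatus* 16S matches a mitogenome labelled *I. ricinus*. Here many independent submissions agree, so removing any one would change nothing.

2. Record the characters used in the key. They provide evidence that does not depend on GenBank labels, and later users can check them against the specimen.

3. Note that COI agrees with 16S. Morphology and a second marker are what you would seek to resolve a doubtful barcode, and both already support this one. Building a tree or sequencing new reference specimens is unnecessary for this identification.

4. File both sequences, representative accession numbers and the search date. Databases change, and these details keep the identification traceable.

5. Label the vial *Ixodes ricinus* without qualification, since all the evidence agrees, and add it to the collection.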